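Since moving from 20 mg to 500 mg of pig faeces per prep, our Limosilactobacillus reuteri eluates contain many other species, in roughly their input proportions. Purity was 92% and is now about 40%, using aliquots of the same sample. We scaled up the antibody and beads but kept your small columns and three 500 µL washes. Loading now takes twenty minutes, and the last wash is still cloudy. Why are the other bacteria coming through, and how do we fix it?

You are almost certainly overloading the column. With 25 times more faeces, debris lodges in the matrix and traps bacteria indiscriminately, which explains the slow loading and contaminants in their input proportions. The cloudy final wash shows that unbound material is still there when you elute.

Clean up the suspension before labelling. Disperse the 500 mg thoroughly in about 10 mL of buffer, spin at 100 to 300 g for two to five minutes, and pass the supernatant through a 30 to 40 µm strainer. Extract the pellet once more to recover trapped cells, then pellet and wash the pooled bacteria.

After labelling, load the diluted sample onto a larger column, or divide it among several small ones. Wash until the effluent is clear, then twice more, letting the reservoir empty each time. If purity remains low, run the eluate over a fresh column, which may also rescue your current eluates if they are still fresh.

To find the small column's limit, try 20, 50 and 100 mg equivalents from one labelled batch, measuring purity and recovery. If even the 20 mg portion is dirty, clumps are probably forming during bulk labelling, so label in a larger volume and titrate the antibody down.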